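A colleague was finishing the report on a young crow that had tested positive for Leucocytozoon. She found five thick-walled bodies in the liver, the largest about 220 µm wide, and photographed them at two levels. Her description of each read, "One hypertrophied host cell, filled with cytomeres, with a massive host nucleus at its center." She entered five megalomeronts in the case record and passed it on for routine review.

Her entry is correct. A walled body of this size needs more work when it lacks a central body, because it could be many small meronts crowded into a vessel whose wall resembles a capsule. Smooth muscle actin staining and a search for vascular anatomy would then be warranted. Here, however, she documented a single host cell with its massive nucleus in all five bodies. That nucleus is the central body, which establishes the stage. The report can be signed out with five megalomeronts and no additional stains.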